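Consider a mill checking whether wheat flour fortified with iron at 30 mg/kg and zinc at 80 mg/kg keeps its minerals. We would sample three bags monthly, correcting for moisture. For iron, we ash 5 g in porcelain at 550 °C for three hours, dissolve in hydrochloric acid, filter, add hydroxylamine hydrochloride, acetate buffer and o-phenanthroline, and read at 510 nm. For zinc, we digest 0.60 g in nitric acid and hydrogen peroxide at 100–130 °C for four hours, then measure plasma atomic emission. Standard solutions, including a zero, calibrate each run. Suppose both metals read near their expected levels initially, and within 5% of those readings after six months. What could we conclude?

Iron and zinc cannot decompose or evaporate from stored flour, so any apparent change would come from moisture, uneven mixing or the analysis. You have corrected for moisture, which leaves the other two to consider.

I would first ask whether preparation loses or adds metal. Iron is essentially nonvolatile at 550 °C in a low-chloride material like flour, and the ash should dissolve well in hydrochloric acid. Hydroxylamine then reduces ferric iron, so oxidation during storage won't look like loss. Four hours in hot nitric acid and peroxide is ample to release zinc from 0.60 g, at a temperature too low to volatilise it. Your calibration solutions don't test recovery or contamination during preparation, but the portions contain at least about 150 µg of iron and 48 µg of zinc. Hiding a 10% loss would take roughly 15 µg and 5 µg of extra metal, appearing only in the later samples and in two separate procedures. That is unlikely. A steady proportional recovery error would cancel over time, and the initial agreement with expected levels argues against a large one.

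Premix could also be unevenly distributed, particularly at the scale of the smaller zinc portion. However, fine premix has little tendency to separate in stationary flour, and with mixed samples from three bags I would expect modest scatter, not a trend that conceals a loss.

You could reasonably conclude that the flour retained its total iron and zinc for six months under those storage conditions, to within about 5% on a dry basis. Differences that small are compatible with ordinary sampling and analytical variation and aren't evidence of loss. The result concerns mineral content, which is what the mill asked about, and doesn't measure how well those minerals would be absorbed.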